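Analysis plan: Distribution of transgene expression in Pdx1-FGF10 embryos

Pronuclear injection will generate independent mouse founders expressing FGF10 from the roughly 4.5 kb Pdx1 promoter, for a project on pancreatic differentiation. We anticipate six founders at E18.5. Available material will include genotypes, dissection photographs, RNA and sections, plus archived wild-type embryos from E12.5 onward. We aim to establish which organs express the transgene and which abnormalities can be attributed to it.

A transgene's expression pattern depends on its cargo as well as its promoter. A signal that maintains progenitors can apparently preserve cells in which the promoter would normally be faint and short-lived. For Pdx1-driven FGF10, this makes lung an expected site, with malformation in approximately half of founders. Collecting only the published domain would miss it.

1. We will list organs sharing the pancreas's developmental origin and assess FGF10 responsiveness from receptor expression and knockout phenotypes. Lung, pancreas, stomach and duodenum are mandatory.
2. We will stain archived buds for PDX1, using exposures sensitive to weak signal. Absence at later stages will not qualify any organ as a negative control.
3. We will collect before birth to avoid losing affected pups, retain candidate organs from every founder, and score lobe enlargement and terminal branch spacing.
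4. We will sample all five lung lobes individually for RNA and histology, and keep subdivisions of other organs separate. This is the critical requirement, because only one lobe may be abnormal. An incompletely sampled lung without signal will be recorded as unresolved.
5. We will establish local production by transgene-specific RT-PCR and in situ hybridization at multiple levels. Protein can spread well beyond small producing clusters.
6. Nontransgenic littermates will supply negatives. Normal-looking transgenic lobes will be secondary comparisons, given possible earlier exposure.
7. We will count affected independent founders, taking recurrence as evidence for a construct effect. The probability of at least one among n is 1 − (1 − p)^n, about 98% for six at p = 0.5.
8. We will co-stain for FGF10 and PDX1, interpreting abnormal PDX1 persistence as support for a retained early population.

That mechanism rests on staining, and missing repressor elements remain possible. The planning frequency is approximate and concerns visible malformation, so transcript detection will be reported separately. We will draw no conclusions about untested organs or inert reporters.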